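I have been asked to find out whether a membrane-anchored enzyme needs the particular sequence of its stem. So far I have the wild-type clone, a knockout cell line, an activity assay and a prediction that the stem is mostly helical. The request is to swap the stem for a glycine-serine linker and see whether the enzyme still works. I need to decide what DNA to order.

One replacement won't settle this, even with the native residue count. A flexible chain can reach over twice as far per residue as a helix, and linkers can fail by being too long as well as too short. I'll order three: minimal, native count, and 50–60% of native. The middle one may keep activity that the longest loses, though the evidence is too thin to skip the others. I'll compare each with wild type for activity per amount of enzyme and judge by the best. One full rescue makes the sequence unnecessary for activity under my conditions.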